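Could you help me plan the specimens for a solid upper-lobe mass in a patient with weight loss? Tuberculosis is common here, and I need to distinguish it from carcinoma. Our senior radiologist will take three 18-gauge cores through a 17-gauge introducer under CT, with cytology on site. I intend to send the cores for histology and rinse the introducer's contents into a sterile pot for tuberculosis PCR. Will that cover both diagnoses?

It leaves gaps in both. Histology of cores overlooks around a tenth of cancers, and PCR alone finds less tuberculosis than PCR with culture.

1. Agree on minimum volumes with pathology and microbiology beforehand.
2. After the last core, remove the gun and aspirate through the introducer, provided the patient is stable. A 10 mL syringe is one workable choice.
3. Keep a portion sterile and unfixed for tuberculosis PCR and mycobacterial/fungal culture.
4. Put the remainder in 10% formalin for a cell block, however good the cores appear.
5. Request histology and organism stains on the cores.

The block is the weaker cancer test by itself, but it succeeds in some patients whose cores fail, most likely by catching cells that a thin or misplaced core left behind. It halves the missed cancers, and some of those it finds have cores reported as benign.

Diagnose cancer if either cores or block show it. About one cancer in twenty escapes both, so if the mass remains unexplained, arrange further sampling.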